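Someone sequencing a clone of environmental DNA would assume that its two assembled segments belong to one insert. They may instead be unrelated inserts separated by two vector copies, which the software merges. Even the total length can look normal. In general, joined units that a method cannot distinguish are recorded as fewer, larger ones.

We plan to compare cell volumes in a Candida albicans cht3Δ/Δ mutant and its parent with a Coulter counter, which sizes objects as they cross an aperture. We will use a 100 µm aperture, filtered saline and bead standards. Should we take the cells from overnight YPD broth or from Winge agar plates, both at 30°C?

The instrument, like the assembler, decides what counts as one thing.

| Cloned DNA | Coulter counter |
|---|---|
| One insert | One cell |
| Inserts joined through vector | Cells joined at septa |
| One apparent insert | One electrical pulse |
| Too many genes assigned to it | Too much volume assigned to it |

In YPD, at 30°C or 37°C, this chitinase mutant forms chains. Expect too few pulses, each too large, and a false impression of giant cells. Long reads can resolve the DNA afterwards, but a pulse won't reveal how many cells made it, so the remedy must come earlier.

Choose the plates, on which the separation defect has not been evident. Grow both strains on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30°C for 24 hours, restreak for 14 hours, and harvest directly into PBS. Because the evidence is qualitative, examine a few hundred particles per strain before sizing. Both should consist mostly of single cells and budding pairs.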